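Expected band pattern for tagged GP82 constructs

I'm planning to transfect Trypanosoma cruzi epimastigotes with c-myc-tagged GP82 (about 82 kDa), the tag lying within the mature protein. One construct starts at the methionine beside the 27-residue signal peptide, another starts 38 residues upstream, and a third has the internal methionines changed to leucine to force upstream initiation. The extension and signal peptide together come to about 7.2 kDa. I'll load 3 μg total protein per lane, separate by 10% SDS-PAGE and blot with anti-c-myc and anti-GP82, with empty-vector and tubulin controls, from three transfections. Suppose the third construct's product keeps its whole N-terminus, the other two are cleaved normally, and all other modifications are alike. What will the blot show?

Signal peptide cleavage removes everything upstream of the cleavage site, so the first two constructs yield the same mature protein wherever translation begins. The third retains 65 extra residues, giving about 89 kDa against 82 kDa. The internal tag survives in all three and adds roughly 1 kDa to each.

The main question is whether that 9% difference resolves. A 10% minigel spreads roughly a tenfold mass range over 50–60 mm, so the shift should be about 2 mm, against band widths near 1 mm. Glycosylation could broaden the bands, but with modifications alike it should not erase the offset between adjacent lanes. The hydrophobic signal peptide might alter SDS binding slightly, but is unlikely to cancel 7.2 kDa.

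Sensitivity is the other consideration. If the product makes up roughly 0.01–0.1% of total protein, 3 μg supplies 0.3–3 ng, within ordinary chemiluminescent detection and far below overloading. Weaker upstream initiation could make the third band fainter without moving it. Epimastigotes express little endogenous GP82, so it should not obscure the pattern.

Both antibodies should therefore show comigrating bands at about 82 kDa for the first two constructs and a distinguishably slower band at about 89 kDa for the third. The empty-vector lane should lack the c-myc band and show little or no GP82, with tubulin similar throughout. Running the 50 kDa marker well down the gel will widen the separation.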